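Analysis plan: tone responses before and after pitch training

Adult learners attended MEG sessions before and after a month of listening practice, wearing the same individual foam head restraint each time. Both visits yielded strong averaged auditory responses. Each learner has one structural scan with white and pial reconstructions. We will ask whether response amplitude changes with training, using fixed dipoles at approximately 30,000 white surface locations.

Each dipole will point along the unit vector from its white vertex to the corresponding pial vertex, with pairs preserved through decimation and lead fields calculated accordingly. This alters conventional normals by around 25°, beyond MEG's approximate 15° resolution. We will not restore or patch-average dense normals, since their roughly 10° adjustment should leave model evidence essentially unchanged.

The benefit is not established for auditory responses. Before comparing amplitudes, we will therefore subtract the decimated-normal model's free energy for every session and tally differences above 3 and below −3 separately.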